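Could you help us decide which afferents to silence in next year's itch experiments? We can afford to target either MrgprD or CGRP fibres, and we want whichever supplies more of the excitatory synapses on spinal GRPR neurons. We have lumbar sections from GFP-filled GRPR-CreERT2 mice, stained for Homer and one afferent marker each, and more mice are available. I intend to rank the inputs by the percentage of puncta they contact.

Rebuild the synapse count before choosing. Many excitatory synapses on mouse GRPR neurons have barely detectable Homer, although neighbouring synapses stain brightly and Homer1 mRNA is not reduced. If the missed synapses favour one afferent, your ranking could reverse. Their sources are unknown, so use a genetic postsynaptic label.

1. Co-inject AAV9-hSyn-flex-PSD95-tagRFP (5 × 10⁹ genome copies) and AAV8-CAG-flex-GFP (2.6 × 10⁸) in 300 nl. Target lumbar cord 400 µm lateral and 300 µm deep, at 30–40 nl/min.
2. Give tamoxifen four to five days later, and perfuse with 4% formaldehyde around day 18.
3. Stain 60 µm sections for GFP and each afferent marker, leaving red for tagRFP. Add Homer to a subset to see how much your original approach misses.
4. Collect stacks with a 63×/1.4 objective at 0.3–0.5 µm steps, ideally using Airyscan.
5. Hide the afferent channel and mark tagRFP puncta in spines and shafts, using only dendrites that express both constructs.
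6. In crowded fields, take one punctum per 3 µm grid square by a fixed rule. Collect at least 100 per region, across several regions and sections per mouse.
7. Reveal the afferents and divide apposed puncta by sampled puncta.
8. If you sampled within termination bands, multiply each fraction by the share of all GRPR-cell puncta in that band. These afferents end at different depths, so this could also change the ranking.

Most spines should contain tagRFP. Because extra PSD95 can alter synapse size and number, confirm that puncta face glutamatergic boutons and compare spine density with your existing fill-only tissue. The tag is not proven to reveal every synapse.

Choose the afferent with the consistently larger overall share across mice, remembering that its behavioural importance is still for the silencing experiment to establish.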